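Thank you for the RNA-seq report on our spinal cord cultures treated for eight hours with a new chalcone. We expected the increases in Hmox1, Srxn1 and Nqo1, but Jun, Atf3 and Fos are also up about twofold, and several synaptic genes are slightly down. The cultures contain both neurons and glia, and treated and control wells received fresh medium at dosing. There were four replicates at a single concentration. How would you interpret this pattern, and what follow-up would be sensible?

My best reading is Nrf2 activation with a mild accompanying electrophile stress response. Chalcones are usually Michael acceptors, so a concentration that modifies Keap1 can also consume glutathione and hit other thiols, inducing Jun, Fos and Atf3 through stress kinases. The matched medium change makes feeding an unlikely explanation.

The main uncertainty is which cells are responding. Nrf2 responses in mixed cultures are largely glial, whereas Jun and Atf3 together could reflect early neuronal injury. A twofold bulk increase could be modest everywhere or large in a few vulnerable neurons. Altered firing is another possibility, particularly for Fos. I'd give the synaptic decreases little weight unless they shift together as a gene set.

I'd follow up in this order:

- Check the existing data for neuronal injury genes (Sprr1a, Gap43, Ecel1), the integrated stress response (Ddit3, Trib3, Chac1) and activity genes (Npas4, Arc). A fall across all neuronal markers would suggest a smaller neuronal contribution to the RNA.
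- Run qPCR at one tenth, one third, one and three times your concentration, at 2, 8 and 24 hours. Nqo1 induction without Jun or Atf3 at lower doses would give you a useful working window.
- Stain for ATF3, phospho-c-Jun and HO-1 alongside NeuN and GFAP. This is the quickest way to locate each response.
- Count neurons and assess neurites at 48 to 72 hours, since glia can mask neuronal loss in whole-well viability assays.
- Compare with a noncovalent Keap1 inhibitor such as KI696 at matched Nqo1 induction. If it leaves the stress genes alone, the chalcone's additional reactivity is the likely cause. CDDO-TFEA at 5 to 250 nM is another option. It spares cortical neurons but is still an electrophile, so confirm that window in spinal cultures. Favour whichever gives the least neuronal Jun, since an activator's own stress might cancel the benefit even while Nrf2 targets rise. That isn't certain, so also compare them on the outcome you hope to improve.

I'd avoid relying on N-acetylcysteine rescue, because it can simply quench the compound. A transient response with intact neurons would be reason to carry on. Persistent neuronal ATF3 or phospho-c-Jun at every active dose would send me towards a less reactive analogue.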